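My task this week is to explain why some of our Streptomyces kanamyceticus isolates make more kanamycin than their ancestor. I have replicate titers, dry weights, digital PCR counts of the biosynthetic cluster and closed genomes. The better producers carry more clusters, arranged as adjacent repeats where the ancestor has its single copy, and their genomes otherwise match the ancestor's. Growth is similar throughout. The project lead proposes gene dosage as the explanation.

Did any copy move? A cluster integrated elsewhere gains a new context, which alone can sometimes raise titer. Findings on that are mixed, so in such a strain I would check by deleting the native cluster and testing the moved copy alone.

Here the assemblies put every repeat at the ancestral locus, so there is no relocation to control for. I will plot titer per dry weight against measured copy number, show the variation among replicates, and report dosage as the supported explanation, as the lead proposed.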